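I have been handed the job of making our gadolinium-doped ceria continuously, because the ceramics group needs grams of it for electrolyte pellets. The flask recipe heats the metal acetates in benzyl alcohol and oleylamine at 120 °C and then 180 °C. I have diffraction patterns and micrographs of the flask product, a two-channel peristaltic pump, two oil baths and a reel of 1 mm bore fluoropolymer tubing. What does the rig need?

My first concern is that I will be growing solids in a narrow, hot tube, so the mixture pumped alone will probably plug it. I will tee in water at room temperature, 1.5 mL/min against 2 mL/min of 0.05 M precursor.

That water will boil, and my instinct is to order a back-pressure regulator. But I want the boiling. Steam seems to shove the organic droplets along and keep the bore clear, while the reaction carries on inside them. Pressurizing could take that away.

So I need 3 m in each bath, 3 m for cooling, and an open outlet clamped into a vented bottle behind the hood shield. I won't try to match the flask's holding times. Boiling makes volume divided by flow unreliable, so I will time a tracer and adjust the length by yield.

This is established only for undoped ceria, which means I must check that the gadolinium gets in. I will also weigh washed solids from timed fractions to see whether output holds steady, and compare size and shape with the flask product. I should warn the ceramics group that the crystals may be larger.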